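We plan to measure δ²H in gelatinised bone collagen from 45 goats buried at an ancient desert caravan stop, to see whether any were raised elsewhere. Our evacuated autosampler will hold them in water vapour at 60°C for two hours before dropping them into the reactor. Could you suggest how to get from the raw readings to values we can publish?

Measure how much hydrogen exchanges in each sample. Collagen like yours shows about 6% under those conditions, so the familiar 17–25% would overcorrect. Laboratories get differing results, which makes checking yours essential.

Equilibrate paired aliquots, one with −250‰ water and one with +830‰, and analyse without air exposure. The fraction f is their δ²H difference divided by 1080α, where α is your stated fractionation factor. Report (δtotal − f × δex) / (1 − f), with δex = α(δwater + 1000) − 1000, using each goat's own f.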